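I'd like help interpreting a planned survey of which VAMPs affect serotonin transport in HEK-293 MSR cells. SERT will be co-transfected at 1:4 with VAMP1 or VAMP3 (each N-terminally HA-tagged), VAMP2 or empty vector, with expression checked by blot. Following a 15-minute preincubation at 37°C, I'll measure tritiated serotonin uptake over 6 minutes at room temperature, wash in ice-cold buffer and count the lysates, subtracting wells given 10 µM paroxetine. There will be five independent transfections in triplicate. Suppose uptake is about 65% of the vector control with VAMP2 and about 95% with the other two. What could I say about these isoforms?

I first want to know whether six minutes of uptake still measures a rate. The serotonin concentration isn't given, but a typical 50 nM in 250 µL supplies about 12 pmol. If a transfected well takes up roughly 0.1 to 0.4 pmol per minute, it removes 5 to 20% of that. Even at the upper end, an observed 65% would correspond to a true rate of about 62%, and 95% to about 94%. Depletion would have to be nearly complete to hide a substantial effect, and the VAMP2 result would itself show that the assay has room to respond.

Next I wonder whether a fourfold excess of VAMP plasmid uses up expression capacity, lowering SERT relative to an empty vector that makes no protein. That could plausibly cost tens of percent. However, VAMP1 and VAMP3 are similarly small membrane proteins given at the same ratio, and they cost only about 5%. General competition would therefore require VAMP2 to be expressed far more strongly, and the blot should reveal any resulting one-third loss of SERT.

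I also notice that the two inactive constructs are the tagged ones. HA adds only nine residues at the cytoplasmic tip, away from the SNARE motif and membrane anchor, and VAMPs generally tolerate much larger tags there. Inactivation of both seems unlikely, although blots using different antibodies won't establish equal abundance across isoforms.

Provided the blots show all three VAMPs and comparable SERT, I would say that VAMP2 overexpression reduces paroxetine-sensitive uptake by about 35% in these cells, while HA-VAMP1 and HA-VAMP3 have little or no effect at the levels expressed. That supports an isoform-selective effect. It doesn't establish direct binding or what the endogenous proteins do in neurons. Saturation kinetics and surface biotinylation would then distinguish fewer surface transporters from altered affinity or turnover.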